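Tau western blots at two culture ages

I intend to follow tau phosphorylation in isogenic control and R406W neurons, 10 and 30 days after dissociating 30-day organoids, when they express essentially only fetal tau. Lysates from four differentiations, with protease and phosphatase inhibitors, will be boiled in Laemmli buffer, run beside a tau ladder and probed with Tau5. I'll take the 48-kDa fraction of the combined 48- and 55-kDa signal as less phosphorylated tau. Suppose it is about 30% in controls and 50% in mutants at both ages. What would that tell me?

Think of a tau molecule in one of your neurons. It is made as the shortest isoform, 0N3R, and kinases and phosphatases work on it continually, leaving it heavily phosphorylated, as fetal tau normally is. Dissociation stresses its cell, but that is at least ten days in the past by harvest. Its vulnerable minutes come during washing and lysis, when phosphatases or calpain could reach it. With prompt handling, your inhibitors and boiling should preserve its state, and both genotypes get the same treatment. On the gel, its phosphates slow it down, while Tau5 binds its middle largely regardless of them.

Could its neighbour in the other band simply be a different length? For splicing to explain your result, a longer isoform would have to make up about a fifth of the tau or more, which is not credible in neurons expressing essentially only fetal tau. Cleavage deserves a little more thought, because Tau5 sees many fragments and the mutation could alter proteolysis. However, an extra fifth of the signal would have to end up in a fragment running just where unphosphorylated 0N3R runs, at both ages. Substantial cleavage would usually leave smaller bands as well, so phosphorylation is the much simpler explanation. Treating an inhibitor-free aliquot with lambda phosphatase should confirm it by collapsing both bands onto the ladder's 0N3R position.

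Your result would tell you that R406W tau is less phosphorylated than control tau, with the faster form rising from about 30% to 50%. The difference is established by day 10 and persists without obvious progression to day 30, so it is an early effect that does not need adult isoforms. Mobility will not identify the sites involved, so I would next probe pS396/pS404 and a distant site such as pT181, remembering that the substitution could itself affect antibody binding near residue 406.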